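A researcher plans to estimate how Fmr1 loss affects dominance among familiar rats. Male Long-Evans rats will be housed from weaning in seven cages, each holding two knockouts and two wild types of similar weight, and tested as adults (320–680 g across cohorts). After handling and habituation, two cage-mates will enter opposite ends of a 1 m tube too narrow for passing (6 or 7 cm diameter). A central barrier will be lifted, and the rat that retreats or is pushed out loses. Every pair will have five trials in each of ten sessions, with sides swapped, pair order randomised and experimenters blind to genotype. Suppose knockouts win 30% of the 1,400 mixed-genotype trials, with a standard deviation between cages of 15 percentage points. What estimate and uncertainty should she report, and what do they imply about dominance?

Knockouts appear less dominant, winning 30% of trials against a chance expectation of 50%. Repeated trials share animals, so the seven cages are the independent units. The standard error is 15/√7, or 5.7 percentage points, giving a 95% confidence interval of about 16% to 44% (t = 2.45, six degrees of freedom).

Could wild types simply be heavier and push harder? That would require a consistent weight advantage over their own opponents. However, the 320–680 g range spans cohorts, and contests are between cage-mates of similar weight. The straightforward reading therefore holds: the interval excludes 50%, and knockouts are less dominant than familiar wild types in the tube test.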